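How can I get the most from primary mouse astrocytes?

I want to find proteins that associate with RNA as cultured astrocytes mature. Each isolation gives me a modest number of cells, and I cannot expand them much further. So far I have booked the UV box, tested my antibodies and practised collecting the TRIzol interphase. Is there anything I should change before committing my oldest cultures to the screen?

Best answer: Change the crosslinker. UV leaves most bound protein unlinked, which you can hardly afford. Give the astrocytes 10 minutes in 0.1% formaldehyde in PBS at room temperature, followed by 5 minutes in 125 mM glycine. Expect considerably more protein, still released by RNase and with little actin or histone H3. Support comes from limited HEK293T blots, so first compare both crosslinkers on spare astrocytes, including uncrosslinked and no-RNase samples, and probe those two markers plus hnRNP C. Book the UV box later to distinguish direct binders from their protein partners.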